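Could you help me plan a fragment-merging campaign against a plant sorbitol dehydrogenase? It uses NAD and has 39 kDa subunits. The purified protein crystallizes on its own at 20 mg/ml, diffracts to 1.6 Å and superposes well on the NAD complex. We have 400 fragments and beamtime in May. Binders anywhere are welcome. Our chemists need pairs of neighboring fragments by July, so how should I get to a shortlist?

Your shortlist depends on trustworthy poses, so first regrow the crystals with NAD. PanDDA finds weak binders as departures from the average density across crystals. Without cofactor, the loops that normally grip it may vary between crystals and bury your hits in false events. Neither 1.6 Å data nor a good superposition excludes this.

1. Add 5 mM NAD to your protein before setting drops, about tenfold over subunits. Omit substrates and inhibitors.
2. Check that NAD density and loop order survive a mock soak. Supplement the soak if occupancy drops.
3. Run PanDDA on about 40 solvent-only crystals and a few fragment soaks. Evidence for the benefit is limited, so this pilot is your check. If events recur on the same loops, complete the model, then reconsider the protein state if they remain.
4. Screen the library, inspect each pose, and shortlist convincing neighbors or overlapping pairs. Test inhibition separately.

You give up the NAD pocket, but compounds binding there would probably be unselective. Keep the apo form only if you need that pocket or its own pilot is clean.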